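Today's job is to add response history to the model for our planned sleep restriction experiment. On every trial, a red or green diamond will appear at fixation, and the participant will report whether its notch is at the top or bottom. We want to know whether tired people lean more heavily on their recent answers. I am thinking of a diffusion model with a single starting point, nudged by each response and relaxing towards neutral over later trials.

Would one starting point miss anything? It would in sparse colour pop-out with moving targets, where responses transfer partly between positions, although looking just one trial back suggests they don't. There I would inspect older lags and compare graded, complete and absent transfer.

Our diamond is always at fixation, so priming has no other target position to reach. All three rules would make identical predictions.

I'll keep the single starting point, update it across the full sequence, and compare the fitted nudge and decay between rested and tired sessions.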